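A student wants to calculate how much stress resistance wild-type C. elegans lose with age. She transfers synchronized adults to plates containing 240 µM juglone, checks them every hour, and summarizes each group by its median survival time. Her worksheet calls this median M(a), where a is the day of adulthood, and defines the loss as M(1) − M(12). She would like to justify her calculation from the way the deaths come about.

Sample days 1, 3, 5, 8 and 12, and calculate loss from the observed peak, p. Survival reflects absorbed dose and defenses. Both may change with age, so M can rise before falling. Adding and subtracting M(p) gives:

M(1) − M(12) = [M(p) − M(12)] − [M(p) − M(1)].

Her formula is therefore the decline minus the early rise. On juglone, which can give a peak near day 3, it can turn negative despite real decline. Uptake's role is untested and labs disagree about the rise, so pilot the series and cross-check with paraquat and heat.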